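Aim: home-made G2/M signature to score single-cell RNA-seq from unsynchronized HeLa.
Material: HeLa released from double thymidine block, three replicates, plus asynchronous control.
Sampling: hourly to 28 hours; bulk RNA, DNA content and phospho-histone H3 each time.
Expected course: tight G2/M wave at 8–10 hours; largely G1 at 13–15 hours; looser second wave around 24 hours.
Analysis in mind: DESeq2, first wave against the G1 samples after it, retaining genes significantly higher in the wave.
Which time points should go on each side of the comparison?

Cells at 8–10 hours differ from those at 13–15 hours in cycle phase, but they are also five hours closer to a prolonged replication arrest and the medium change that ended it. Transcripts induced by replication stress, nucleotide imbalance or fresh serum may still be decaying. Any such transcript would be higher in the first wave and pass the proposed filter. Three replicates would only make it more significant, since all three share the same recovery.

That matters in unsynchronized single cells, where a contaminated signature could score stressed cells as G2/M. Using the asynchronous control as the low side would not help, because it never experienced the block and contains G2/M cells of its own. The earliest samples are also a poor baseline, being in S phase and the most perturbed.

The second wave supplies the distinction at no extra cost. A recovery transcript should keep falling or level off between 14 and 24 hours, while a G2/M transcript should rise again. Conversely, something that climbs steadily with crowding could be high at 24 hours but would fail the first comparison. Weaker synchrony will shrink the second peak and lose some modestly cycling genes, which is acceptable for a signature that needs strong markers. Simply pooling the waves would be less safe, as a large first peak could carry a gene that never returns.

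Put both 8–10 hours and roughly 23–25 hours on the G2/M side, as two separate contrasts against the intervening G1 samples at 13–15 hours, with replicate in the DESeq2 design. Let the DNA content and phospho-histone H3 measurements set the exact windows. Keep only genes significantly higher in both contrasts, allowing a smaller fold change in the second.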